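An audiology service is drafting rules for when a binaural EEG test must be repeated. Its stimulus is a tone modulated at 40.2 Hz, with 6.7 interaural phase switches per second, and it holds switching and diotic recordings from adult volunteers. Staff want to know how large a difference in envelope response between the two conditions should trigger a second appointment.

Change the modulation to 80.4 Hz and collect fresh reference data before setting a cutoff. The switching response has a sixth harmonic at 40.2 Hz that may inflate the envelope peak, causing needless recalls. Expect that peak to be somewhat higher during periodic switching, even though single phase changes suppress it. Near 80 Hz the harmonics are weak, so the comparison is safer. This explanation remains unconfirmed, and setups vary, so inspect the adjacent harmonics locally. Meanwhile, base recalls on nonharmonic noise and artifact rejection rates.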